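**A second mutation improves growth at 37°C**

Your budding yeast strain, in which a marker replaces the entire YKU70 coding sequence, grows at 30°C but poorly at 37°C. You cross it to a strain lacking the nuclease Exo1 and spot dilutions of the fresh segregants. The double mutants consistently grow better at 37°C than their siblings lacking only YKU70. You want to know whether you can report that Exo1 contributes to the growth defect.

Yes. Such a rescue needs extra care when heat sensitivity comes from an unstable mutant protein. Cells can regain that protein, even in independent isolates, so you would immunoblot it at restrictive temperature before interpreting their growth. Here the coding sequence is gone, leaving no Yku70 to regain or measure, and the improvement follows the second deletion through a fresh cross. Proceed as usual. Confirm the genotypes, check that adding back EXO1 restores heat sensitivity, and report that Exo1 contributes to the poor growth of cells lacking Yku70.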